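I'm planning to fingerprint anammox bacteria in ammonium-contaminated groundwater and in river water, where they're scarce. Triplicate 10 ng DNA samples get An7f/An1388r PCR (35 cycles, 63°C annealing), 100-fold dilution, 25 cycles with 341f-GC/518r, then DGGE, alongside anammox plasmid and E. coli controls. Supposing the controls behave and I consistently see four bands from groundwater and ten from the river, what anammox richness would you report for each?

Your two samples ask quite different things of this method. Selective PCR followed by a general fingerprint works best on material such as reactor biomass or enrichments, where anammox templates are plentiful and outcompete imperfect matches. It relies on the first product being almost entirely anammox, because 341f-GC/518r will amplify nearly any bacterial 16S sequence it receives.

Ammonium-contaminated groundwater may meet that condition, but your river water probably won't. Your 10 ng holds roughly a couple of million bacterial genomes, with few true targets among many relatives and unrelated organisms. Annealing at 63°C reduces mismatched priming, but once a mismatched template has been copied, its product carries perfect primer sites. Over 35 cycles, even inefficient priming on templates thousands of times more abundant can rival the real signal. The plasmid shows that the target amplifies, and E. coli shows that one non-target doesn't. Neither represents a river community, and these false bands would recur across triplicates.

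Original genomic DNA also passes into the universal PCR. Your 100-fold dilution and clean E. coli control make that a smaller concern, although a river sample carried through without first-round amplification would check it. Separately, heteroduplexes and co-migration can shift the counts, so even genuine bands don't map exactly onto taxa.

I wouldn't report an anammox richness for either sample yet. Report four and ten DGGE bands of unconfirmed identity. The groundwater bands are more likely to be genuine, while the river's ten probably include non-anammox bacteria, so its true richness could be below the groundwater's, or even zero. Excise and sequence the bands, or preferably clone and sequence the long first-round products, and count only distinct sequences that fall within the anammox clade. An hzsA assay would provide independent confirmation.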